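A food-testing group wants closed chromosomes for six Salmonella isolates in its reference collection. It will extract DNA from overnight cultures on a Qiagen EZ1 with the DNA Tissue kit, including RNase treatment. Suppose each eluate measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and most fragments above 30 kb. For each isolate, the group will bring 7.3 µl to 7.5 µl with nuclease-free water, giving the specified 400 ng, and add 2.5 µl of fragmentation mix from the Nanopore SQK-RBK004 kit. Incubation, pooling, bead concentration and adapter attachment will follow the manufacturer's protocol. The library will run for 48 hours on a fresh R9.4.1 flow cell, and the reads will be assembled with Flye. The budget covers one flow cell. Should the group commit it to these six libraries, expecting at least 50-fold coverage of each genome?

Six Salmonella genomes of about 4.8 Mb need roughly 1.5 Gb of sequence for 50-fold coverage. A fresh flow cell with a good rapid library ordinarily yields several gigabases, which leaves room for uneven barcodes and unassigned reads. Fragments above 30 kb should give plenty of reads spanning the ribosomal operons, even after the transposase cuts them. Qubit measures double-stranded DNA, and RNase was used, so I also trust the input mass.

I am less comfortable with the liquid that carries that mass. The eluate supplies 7.3 µl of a 10 µl reaction, so anything left from extraction meets the transposase at nearly three quarters of its original strength. The EZ1 binds DNA to magnetic silica particles using chaotropic salts, and traces of salt or wash solution can follow it into the eluate. Do the measurements exclude that? An A260/280 of 1.85 says little about guanidine salts or ethanol, and neither concentration nor fragment length shows that an enzyme will work in the sample.

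If the transposase is inhibited, few molecules will acquire the barcoded ends to which sequencing adapters attach. The protocol's bead step comes after that reaction, so it would remove the inhibitor too late. The pool could contain plenty of long DNA and still leave most pores idle. All six samples share the extraction method, so they would probably suffer together, and coverage could fall far below 50-fold. Running for 48 hours would not repair missing adapters.

I cannot tell that these eluates are inhibitory, but I have no evidence that they are clean in the way this reaction requires. A cleanup costs under an hour and some DNA, while a poor run eats into the only flow cell.

I would not commit it to the libraries as described. I would first bead-purify each eluate, eluting in a smaller volume of dilute Tris, and then requantify so that 400 ng still fits in 7.5 µl. With libraries made from that DNA, I would be fairly confident of reaching the target.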